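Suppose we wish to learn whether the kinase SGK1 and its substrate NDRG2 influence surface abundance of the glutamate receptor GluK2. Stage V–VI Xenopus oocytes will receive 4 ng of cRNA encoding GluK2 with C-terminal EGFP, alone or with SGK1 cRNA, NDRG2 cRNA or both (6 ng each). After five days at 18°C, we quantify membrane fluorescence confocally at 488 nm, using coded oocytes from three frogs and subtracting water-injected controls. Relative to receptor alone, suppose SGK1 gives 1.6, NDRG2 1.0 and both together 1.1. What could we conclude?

Let's follow the oocyte. It receives its cRNA, heals, and spends five days translating and trafficking protein. At 18°C that is routine, and without added agonist GluK2 stays essentially shut, so we expect a healthy cell still arrested in prophase when we image it.

Could it run short of translation capacity? The triple injection delivers 16 ng, and competition would have to cut the signal by about 30% to turn 1.6 into 1.1. Yet going from 4 to 10 ng with NDRG2 alone costs nothing, so competition is an unlikely main explanation. Topping up the SGK1 group with unrelated cRNA would check this.

Next, the receptor carries EGFP on its cytoplasmic tail, which could mask trafficking contacts. But every receptor group has the same tag, and the fusion reaches the periphery and responds to SGK1. The tag might change the size of the effect, but it is unlikely to invent this pattern.

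We can conclude that SGK1 raises membrane-associated GluK2 by about 60%, while NDRG2 has no evident effect alone but largely cancels that increase. This supports NDRG2 as a brake on SGK1-dependent surface expression in oocytes. It does not yet tell us whether NDRG2 phosphorylation is required, or whether synthesis, delivery or removal changes.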